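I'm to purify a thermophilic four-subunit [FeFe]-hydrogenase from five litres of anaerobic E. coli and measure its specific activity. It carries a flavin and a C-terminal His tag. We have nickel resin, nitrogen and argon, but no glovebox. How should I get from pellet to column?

The column selects for the tag, while I need function. Anything that disables a protein but spares its handle will pass unnoticed, so I can't choose an extraction by yield or apparent gentleness.

Detergent in a sealed tube is tempting. Yet B-PER lysis can leave such a complex purifiable with roughly fortyfold less activity than sonication gives, and I'd report a good enzyme as feeble. The evidence covers one enzyme, and whether detergent, oxidation or cofactor loss is responsible is unknown.

I'll therefore adopt sonication together with its buffer: 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Nitrogen-saturated buffers and argon flushing suffice to recover activity. I'll pulse at 20% amplitude, 5 seconds on and 5 off, over 40 minutes, staying below 10 °C. Then I'll assay both extract and eluate and, if the resin tolerates dithionite, compare buffers with and without it.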